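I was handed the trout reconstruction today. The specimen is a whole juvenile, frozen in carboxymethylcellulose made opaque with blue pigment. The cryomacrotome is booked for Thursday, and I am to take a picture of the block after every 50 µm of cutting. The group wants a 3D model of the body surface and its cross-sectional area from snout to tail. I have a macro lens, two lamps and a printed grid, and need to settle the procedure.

A photograph of a block records whatever depth the light returns from. With translucent paraffin, that includes tissue the knife has not reached, so outlines bleed between slices. For such a block I would try a camera and lamp on opposite sides at Brewster's angle with an s-oriented polarizer, then shift the lamp a few degrees to bring anatomy out from under the knife lines.

My fish is in opaque medium, though. Any part still covered is hidden, so the edge against the blue belongs to the current cut. Ordinary face-on photography will do, and these are my steps.

1. I will clamp the camera perpendicular to the face, with room in the frame for the widest part of the body.
2. I will diffuse both lamps and place them on either side, so that the field is even and free of glare.
3. I will lock focus, exposure and white balance, so that one color rule can serve the whole series.
4. I will photograph the grid in the cutting plane to get the pixel size and check for lens distortion.
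5. At each 50 µm step, I will stop the carriage in the same place, clear frost and shavings, take the picture and log the depth.
6. I will remove any variation in stopping position by translating frames along the direction of travel.
7. I will separate fish from medium by color and check the masks by eye, especially around the thin fins.
8. I will multiply each mask's pixel count by the pixel area to get the area profile, then stack the masks at their logged depths and build the surface.

Finally, I will reslice the volume lengthwise to look for jumps, and compare the model's length with the cutting log. If both look right, I can hand it over.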